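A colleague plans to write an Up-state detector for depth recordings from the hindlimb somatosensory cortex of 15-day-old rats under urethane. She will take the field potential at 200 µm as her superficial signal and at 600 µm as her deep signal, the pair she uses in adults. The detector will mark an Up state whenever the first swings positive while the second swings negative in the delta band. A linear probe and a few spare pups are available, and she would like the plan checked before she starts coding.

In this cortex under urethane, delta waves change sign at about 750–900 µm in rats aged 14–16 days, in layers IV–V. The adult crossing is at about 400 µm, in layers II–III. Her two contacts straddle the crossing in an adult, but both would sit above it in a pup. A rule that demands opposite signs would therefore miss real Up states, and subtracting the channels would cancel much of the wave. Moving the pair upward to suit a smaller brain would take it still further from the crossing.

I recommend that she choose the channels as follows.

1. Prepare two or three 15-day-old pups with the same recording site and anaesthesia as the main experiment.
2. Insert a dye-coated linear probe through the full cortical thickness, noting where the pia lies along it. Use a distant reference, such as a neck wire, since a nearby one would subtract part of the wave and shift the apparent crossing.
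3. Filter for delta, align the large waves on one deep channel, and plot their average signed amplitude against distance from the pia.
4. Find where the dominant waves change sign, searching around 750–900 µm first. The transition is gradual at this age and can be very faint, so she should inspect the whole profile.
5. Locate that point on the dye track, correct for tissue shrinkage, and identify its layer.
6. If no crossing is convincing, orient the probe by histology or by the main upper-layer gamma component, extracted with a 20–80 Hz filter and independent component analysis. Its depth profile is almost the same in pups and adults.

She should not pick the deep channel by maximum raw power, which has no distinct peak at day 15. The main delta component is most negative in layer VI. She should build the detector on one contact well above her measured crossing and one in layer VI, and drop the 200 and 600 µm pair.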